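Block the proteasome, a cell's protein shredder, and see an introduced protein dwindle, and you might decide that the proteasome never destroyed it. But long, heavy dosing with the blocker MG132 can also deplete the protein's messenger RNA, for reasons unknown. The test assumes a steady supply, which the drug disturbs.

Any measurement that depends on two processes can mislead when a treatment reaches the one assumed constant.

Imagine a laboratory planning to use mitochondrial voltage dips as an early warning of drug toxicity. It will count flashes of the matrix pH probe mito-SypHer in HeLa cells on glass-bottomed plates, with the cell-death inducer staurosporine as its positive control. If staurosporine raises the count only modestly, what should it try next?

This count also rests on two processes, and a drug may affect either. The voltage must dip, and the matrix must answer by turning alkaline. That answer, like the messenger RNA, is being taken for granted. Staurosporine can make dips several times more frequent while more than halving the proportion that flash, so a strong warning sign could be discarded as feeble. Experience is mixed across laboratories, which makes a local check essential.

Before raising the dose, add the voltage dye TMRM at 4 nM and film both probes together, at least once a second. Locate the dips in the TMRM movie, then ask whether SypHer brightens at each. Untreated cells should flash about nine times in ten, or more. For every compound, report the dip rate alongside the proportion that flash.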